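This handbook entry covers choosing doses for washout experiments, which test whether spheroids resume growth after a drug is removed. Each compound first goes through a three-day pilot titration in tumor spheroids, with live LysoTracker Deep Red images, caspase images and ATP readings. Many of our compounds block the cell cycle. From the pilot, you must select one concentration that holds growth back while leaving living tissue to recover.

The usual first move is to pick the dose with the highest total Deep Red signal, assuming that it contains the most arrested cells. That will probably select an almost inactive dose. The dye labels viable outer tissue, and arrest reduces size relative to controls more than it raises brightness. The dose you need lies on the falling part of the curve.

1. Keep pilot spheroids under roughly 450 µm and measure ATP in extra wells before dosing. This limits drug-independent core death and establishes how much tissue you started with.
2. Include the caspase-3/7 probe during treatment, then stain with 20 nM Deep Red. Follow uptake and fix a reading time near the start of the plateau, around eight hours, so that wells are comparable.
3. Export total intensity, mean intensity, area and perimeter²/(4π × area). An index rising above one helps expose disintegration that could pass for growth.
4. Scale totals to vehicle and fit one or two descending phases, each with an EC50 midway between its limits. Do not reject a dose because its total is reduced, since lost growth lowers the signal before cells die.
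5. Compare the fit with ATP from the same wells. Both reflect viable tissue, so EC50 values should usually lie within twofold. Investigate disagreements before proceeding, because the dye can miss a low-dose phase.
6. Locate the concentration at which final ATP matches pretreatment ATP. Higher doses suggest net tissue loss and would confound recovery with killing.
7. Choose a dose somewhat below that boundary, with a clearly reduced total, preserved mean intensity, an intact outline and little caspase signal. Together, these suggest arrest. If no dose qualifies, report that arrest and killing overlap.

This interpretation has support only from short treatments in few models. Repeat the ATP comparison for new lines, other dyes, lysosome-active compounds and late recovery readings, when senescence may have developed.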